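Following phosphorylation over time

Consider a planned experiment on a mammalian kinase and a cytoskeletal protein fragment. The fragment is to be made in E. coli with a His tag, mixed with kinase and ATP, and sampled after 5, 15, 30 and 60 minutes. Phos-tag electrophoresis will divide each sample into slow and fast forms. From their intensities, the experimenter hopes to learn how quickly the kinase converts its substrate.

It is tempting to draw the curve from the origin, but bacterially expressed proteins can carry phosphate before they meet the chosen kinase. Any starting shift is then counted as product, inflating the apparent early rate.

The origin must therefore be measured. First compare phosphatase-treated and untreated fragment on a gel containing 50 µM Phos-tag acrylamide and 100 µM MnCl₂, confirming equal loading on an ordinary gel. Protein that gives one band, unaffected by the enzyme, needs no preparation. If a slow band converts to the fast form, digest the stock with alkaline phosphatase (6 hours, 37 °C, 50 mM Tris-HCl at pH 8.5, 1 mM MgCl₂). Nickel repurification followed by dialysis is one way to clear the enzyme, which would otherwise undo the reaction.

Digestion may be partial, so add a zero-minute sample and a kinase-free incubation. With F as the slow band's share of total substrate, net conversion is F(t) − F(0). Take the rate from the early, linear part of that corrected curve.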